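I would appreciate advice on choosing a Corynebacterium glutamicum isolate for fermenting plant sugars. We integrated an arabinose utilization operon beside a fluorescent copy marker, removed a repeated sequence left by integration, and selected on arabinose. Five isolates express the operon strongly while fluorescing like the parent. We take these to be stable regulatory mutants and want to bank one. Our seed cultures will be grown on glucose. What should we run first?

Begin with the copy number of the operon itself. Removing the repeat leaves rarer duplications that need none, and these can still beat promoter mutations. Arabinose rewards only the operon, so the amplified segment may end before even an adjoining marker. Such an array could shrink in your glucose seed cultures.

Prepare DNA from colonies kept on arabinose. Run qPCR for an operon gene and a distant single-copy locus, including several parental preparations to establish the single-copy range. For each sample, take operon Ct minus reference Ct, then subtract the parental value. With both assays near 100% efficiency, this ΔΔCt gives copy number as 2^(−ΔΔCt).

Next, sequence the promoters and divide each isolate's fold increase in expression by its copy number. Multiple copies with a result near one point to dosage alone, and junction sequencing will locate the boundaries. Prefer a single-copy isolate whose promoter change reproduces the gain in the parent.

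The evidence for this marker failure comes from limited work in E. coli, so I cannot predict its frequency in your organism. Test all five.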